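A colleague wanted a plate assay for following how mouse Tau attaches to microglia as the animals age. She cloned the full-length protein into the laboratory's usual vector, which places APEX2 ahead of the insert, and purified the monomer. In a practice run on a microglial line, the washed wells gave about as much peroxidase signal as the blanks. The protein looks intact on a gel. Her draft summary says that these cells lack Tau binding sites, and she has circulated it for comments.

The first thing to do is remake the probe with APEX2 at Tau's C-terminus and run it beside the existing one. Her vector puts the enzyme on the N-terminus, where it can eliminate surface binding even though the repeats that recognize heparan sulfate are untouched. The likely explanation is that it covers another membrane-contacting region. Her wells could therefore look blank whether or not the cells have sites, and neither extra probe nor a longer linker is a dependable remedy.

She should purify the two fusions and APEX2 alone, then apply matching concentrations to the microglial line, for example 50, 100, 200, 400, and 800 nM. After 30 minutes at 4 °C without serum, she should wash with cold buffer and blot the cell-associated protein next to the starting material. To keep the plate readout, she must correct each signal for that preparation's specific activity. An intact band does not show that the peroxidase works.

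At each concentration, net binding is the fusion's signal minus that of APEX2 alone. If only the new probe gives a rising curve, the original result points to tag interference, and the new probe should go forward to primary microglia. If neither rises, she needs to test untagged Tau before keeping her conclusion. A heparin competition condition will help show whether heparan sulfate contributes in these cells.

Should she later want the receptor's identity, she can label with the working fusion, biotin-phenol, and peroxide, and look for enrichment over free enzyme. Hits would need co-immunoprecipitation with enzyme-free Tau, ectodomain binding, and an uptake test after knockdown.

The orientation effect has a narrow evidence base, and its mechanism is inferred. Her own comparison will establish whether it extends to mouse Tau on microglia. Until then, the summary should call the run inconclusive.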